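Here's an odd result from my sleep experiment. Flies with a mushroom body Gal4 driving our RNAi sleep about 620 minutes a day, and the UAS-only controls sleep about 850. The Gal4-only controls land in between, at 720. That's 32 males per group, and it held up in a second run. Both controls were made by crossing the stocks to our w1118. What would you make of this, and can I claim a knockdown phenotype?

You have a promising result, but I wouldn't attribute it to the knockdown yet. The effect you can defend is the 100 minutes below the nearer control, since the Gal4-only flies already sleep 130 minutes less than the UAS-only flies. If the experimental group differs significantly from both, with run included as a factor and correction for multiple comparisons, you can report reduced sleep relative to both parental controls.

The likeliest reason for the gap between controls is genetic background. Sleep is very sensitive to it, and one cross to w1118 leaves half the genome from the original stock. Check the cross directions too, because males get their X from their mother. The other main possibility is that the driver itself reduces sleep, through its insertion site or Gal4 expression. Either could coexist with a real RNAi effect.

The quickest useful test is to cross the driver to a control matched to your RNAi library, such as mCherry or luciferase RNAi at the same landing site for TRiP, or the appropriate host strain for VDRC. Run that alongside your knockdown, a second non-overlapping RNAi and the UAS-only controls. Use driver virgins for all the Gal4 crosses, match age and rearing density, and spread 32 males per genotype across monitors, recording three to five days after a day of acclimation.

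If both hairpins reduce sleep against their matched controls, you have a good case, especially with evidence that the target is depleted. Use staining if you can, since whole-head qPCR can miss a mushroom body knockdown. If the control RNAi also gives about 620 minutes, the effect probably isn't specific to your gene. If it stays ambiguous, backcross the stocks to your w1118 for at least five generations and try a second driver. A control gap that survives backcrossing points to the driver.

Meanwhile, pull waking activity, bout length and day versus night sleep from your existing data. A change on which both controls agree, and only the knockdown differs, would be more persuasive than total sleep.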